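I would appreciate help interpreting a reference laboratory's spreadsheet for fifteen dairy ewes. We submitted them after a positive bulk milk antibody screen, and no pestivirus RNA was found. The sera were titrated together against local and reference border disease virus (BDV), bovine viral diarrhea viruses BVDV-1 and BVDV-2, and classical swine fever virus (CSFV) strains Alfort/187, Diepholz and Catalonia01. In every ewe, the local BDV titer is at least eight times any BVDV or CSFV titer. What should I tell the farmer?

Most people would first apply the fourfold rule and call this border disease, and for your flock that is the right reading.

That reading becomes unsafe when CSFV is represented only by genotype 1, such as Alfort/187. Sheep that have met a CSFV-related ovine pestivirus can respond so weakly to genotype 1 that their cross-reaction with BDV looks like the main response. Their strong reaction with genotype 2 goes unseen. Your spreadsheet includes Diepholz and Catalonia01, which are both genotype 2, and both fall well below BDV. That gap does not exist here, so work through the results normally.

1. Confirm that the laboratory accepted its run controls and that the titers are endpoints, as you would for any submission.
2. Reduce each ewe's row to four values. Use the higher BDV titer, the BVDV-1 titer, the BVDV-2 titer, and the highest of the three CSFV titers. Do not average strains.
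3. Divide the largest value by the second largest. The conventional threshold is four, and your description puts BDV ahead by at least eight.
4. Check for consistency across the group. All fifteen ewes point the same way, which supports a conclusion for the flock.
5. Report probable past BDV infection, and list the strains tested. These results call for no repeat with a wider panel.

Keep the word "probable," because neutralization identifies the closest virus among those tested. Negative RNA tests are unsurprising, since transiently infected adults usually clear the virus while keeping their antibodies.

Tell the farmer to proceed with ordinary border disease control. That means looking for persistently infected animals and keeping any suspects away from pregnant ewes. If a virus-positive lamb, fetus or placenta turns up, have the virus sequenced to confirm its identity, but there is no reason to delay control while you wait.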